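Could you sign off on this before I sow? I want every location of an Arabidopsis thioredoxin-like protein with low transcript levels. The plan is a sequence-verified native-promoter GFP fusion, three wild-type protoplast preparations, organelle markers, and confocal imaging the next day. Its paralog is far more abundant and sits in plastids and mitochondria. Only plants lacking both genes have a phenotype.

Not quite. You want a complete inventory for the lesser of two interchangeable proteins, yet every sample contains the greater. For reasons still unknown, that can conceal one of the lesser protein's locations, even from sensitive imaging. The evidence is slim, but enough to justify a check.

If your protein shares both organelles with its paralog, all three preparations could show only one, and you would publish a reproducible undercount.

Sow a verified single knockout of the paralog next to your wild type. On each of the three days, transfect both with the native-promoter fusion, and give another wild-type aliquot a UBIQUITIN10 version. Keep settings the same across genotypes and expose for the fainter organelle. Treat an extra location as supported if the knockout and the strong promoter both reveal it, and report it with those conditions attached.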